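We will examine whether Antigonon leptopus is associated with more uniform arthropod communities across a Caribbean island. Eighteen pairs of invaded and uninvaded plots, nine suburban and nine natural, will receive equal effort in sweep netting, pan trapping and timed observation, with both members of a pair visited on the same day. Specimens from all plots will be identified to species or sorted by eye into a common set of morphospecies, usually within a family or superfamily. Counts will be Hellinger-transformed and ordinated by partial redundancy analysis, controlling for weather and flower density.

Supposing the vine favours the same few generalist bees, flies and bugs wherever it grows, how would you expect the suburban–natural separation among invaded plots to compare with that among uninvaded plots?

The Hellinger transformation converts each plot's counts to square roots of relative abundance, so plots lie close together when they hold the same taxa in similar proportions. Common taxa carry most of the weight, and rare ones contribute little. Partial redundancy analysis then displays the compositional differences associated with habitat and invasion after removing those explained by weather and flower density.

The method needs consistent categories, but they need not have Latin names. Could sorting by eye nevertheless create the appearance of uniformity? Lumping similar species can hide differences, and splitting the sexes of one species can add a redundant category. To generate a false contrast, though, such errors would have to conceal suburban–natural differences mainly in the invaded plots. Here one set of morphospecies serves every plot, and these are distinctions within families or superfamilies, much finer than the families themselves. With equal effort and same-day visits as well, imperfect sorting may blur both separations slightly, but is unlikely to change their order.

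I would therefore expect the suburban–natural separation to be smaller among invaded plots. As the same generalist bees, flies and bugs take a larger share of the catch in both settings, the taxa that distinguish those settings take a smaller one. The two invaded centroids should converge while the uninvaded centroids stay farther apart, giving an invasion-by-habitat interaction consistent with biotic homogenisation.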